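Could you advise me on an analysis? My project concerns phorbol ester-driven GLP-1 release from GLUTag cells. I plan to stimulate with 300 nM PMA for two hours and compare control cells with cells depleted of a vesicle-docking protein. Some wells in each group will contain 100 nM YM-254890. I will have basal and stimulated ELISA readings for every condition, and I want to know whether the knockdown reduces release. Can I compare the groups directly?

Yes, you can. YM-254890 complicates GLUTag experiments when secretion is driven by forskolin plus IBMX, because it lowers that response on its own. Your stimulus is PMA, and 100 nM of the inhibitor does not detectably reduce the secretion it evokes. You therefore need neither a different stimulus nor a special correction.

Run the plate as designed, and plot the basal and stimulated values for each condition. Then compare knockdown with control directly, and read a smaller PMA response as an effect of the knockdown.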